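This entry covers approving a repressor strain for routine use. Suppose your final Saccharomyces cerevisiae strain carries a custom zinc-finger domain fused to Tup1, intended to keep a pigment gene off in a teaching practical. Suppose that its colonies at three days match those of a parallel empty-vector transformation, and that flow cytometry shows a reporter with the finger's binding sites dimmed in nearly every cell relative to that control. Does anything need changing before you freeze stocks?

1. Recall what would justify a redesign. In this yeast, the zinc finger Zif268 can cripple growth when joined to Tup1 or the Sin3 C-terminus, most likely through stray repression of genes needed for growth. Rebuilding on TetR gives normal colonies in those cases. Other zinc fingers are judged by their own performance.

2. Read the growth comparison first. Your colonies match the empty-vector control at three days, and the comparison uses the final strain. The growth defect is therefore absent in the cells you will actually use.

3. Read the fluorescence distribution next. An average could conceal a large unrepressed group, but your single-cell measurement shows repression in nearly all cells. The normal growth is thus coming from cells with a working repressor.

4. Leave the construct as it is. Changing to TetR would mean new cloning and tet operators in the target promoter, with no defect to correct.

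5. File the plate images and cytometry data so that later users can see the basis for approval. Keep the zinc-finger repressor and freeze the stocks.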